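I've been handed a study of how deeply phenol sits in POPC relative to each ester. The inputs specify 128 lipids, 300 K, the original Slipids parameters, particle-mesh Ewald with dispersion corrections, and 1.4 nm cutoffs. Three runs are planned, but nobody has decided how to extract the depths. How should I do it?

Short cutoffs can inflate the area, but 1.4 nm is the recommended value, so that concern can go. What gives me pause is measuring against groups whose own positions depend on the model. When developers readjust a backbone, the groups branching from it may end up misplaced. That probably explains why the 2020 Slipids update, with its improved glycerol, has overlapping ester depths and degraded sn-1 order in POPC. Phenol would then seem equally distant from two references that ought to differ.

For that to happen, though, the readjustment has to be in my files, and these are the original parameters. They predate it, describe sn-1 order well, and put that ester deeper at this temperature. I have nothing to correct for.

I'll use the ordinary method: center each frame on the bilayer, calculate density profiles for phenol and each ester along the normal, and report the differences in mean depth, with uncertainties from the three runs.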